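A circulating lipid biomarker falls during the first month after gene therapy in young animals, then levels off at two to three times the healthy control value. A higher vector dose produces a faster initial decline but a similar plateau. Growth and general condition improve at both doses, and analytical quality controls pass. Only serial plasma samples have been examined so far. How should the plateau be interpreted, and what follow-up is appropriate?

The plateau most likely reflects continued production by tissues the vector doesn't correct. A higher dose clears the accessible pool faster but leaves that source untouched, so further escalation is unlikely to help.

Less likely explanations are slowly clearing stores, which would produce a continued downward drift, or expression lost through growth or immunity, which would tend to cause a rebound.

The next step is to measure lipid, vector genomes and enzyme activity in the target organ and poorly transduced tissues at both doses, alongside age-matched healthy and untreated controls. A corrected target with storage elsewhere calls for broader delivery. Residual storage in the target warrants staining for patchy expression and testing banked plasma for antibodies. Follow some animals longer, since better growth doesn't establish that every organ is protected.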